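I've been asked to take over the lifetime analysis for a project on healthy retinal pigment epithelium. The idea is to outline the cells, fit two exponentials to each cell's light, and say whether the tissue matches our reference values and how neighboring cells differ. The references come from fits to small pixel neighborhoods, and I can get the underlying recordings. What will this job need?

The natural first move is to set my cell values beside the references. But whole-cell fits give longer mean lifetimes in this tissue even when both analyses fit well, so I could end up calling normal tissue abnormal. My own hunch is that summing gives the fit more of the thin late signal to work with.

Reports from different labs are mixed, and photon count and algorithm can matter, so I need to measure the gap here. I'll put a few recordings through both routes. I'll also halve them by scan direction to see which cell measurements reproduce.

Then I'll rebuild the references exactly as I treat the new images, at similar counts. That means complete cells only, one-pixel rims removed, histograms summed, and maximum-likelihood fits on at least 300 photons.

Coloring each cell by its slow component is tempting, but single-cell components reproduce badly. Phasor coordinates at the laser repetition frequency reproduce very well. I'll request the raw references today, average components over images, and compare neighbors by g and s unless my halves vindicate the fits.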